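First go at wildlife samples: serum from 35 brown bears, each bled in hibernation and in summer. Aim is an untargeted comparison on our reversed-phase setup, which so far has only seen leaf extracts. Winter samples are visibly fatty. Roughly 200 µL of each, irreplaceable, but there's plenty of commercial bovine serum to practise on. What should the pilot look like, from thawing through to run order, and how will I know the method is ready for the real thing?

I'd develop a cold solvent precipitation on bovine serum, then confirm it on a little bear serum. The main risk is that winter lipids cause suppression and carryover that look like seasonal biology.

1. Practise with plain bovine serum and some spiked with lipid emulsion, such as Intralipid. Use a dedicated column and guard if possible.
2. Thaw on ice, mix well because fat floats, and record lipaemia and haemolysis. Thaw the bear samples once, making 30 µL aliquots and pooling 15 µL of each for QC, with some kept as seasonal pools.
3. Add 120 µL of cold methanol containing labelled standards to 30 µL of serum. Vortex, hold at −20 °C for an hour and spin at 15,000 g for 15 minutes at 4 °C.
4. Dry 100 µL of supernatant and reconstitute in 60 µL of 20% methanol. Spin again and inject 2 to 5 µL.
5. Run 2 to 98% acetonitrile with 0.1% formic acid over about 15 minutes, in each polarity. Hold for at least three minutes, adding an isopropanol-rich wash if lipids linger.
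6. On five bovine replicates each, compare methanol with four volumes of acetonitrile, with and without first mixing 3.3 µL of 10% formic acid into the serum (1% final, briefly on ice). Acidifying before acetonitrile can give stronger, steadier signals, possibly by freeing protein-bound metabolites, though polar or acid-labile ones may suffer. Choose on intensity, CVs and your priority compounds, and use one method for all samples, blanks and QCs.
7. Rehearse a full-length bovine batch, then test six replicate extractions and a dilution series of each seasonal pool.
8. For the real run, start with blanks and ten conditioning QCs. Keep each bear's pair together, randomising bears and season order, with a QC every six to eight injections. Extract in randomised pairs too.

You're ready when internal standard CVs are below 15%, at least 70% of features have QC CVs below 30%, retention holds within 0.1 minute, pressure is stable and carryover after the winter pool is below about 1%. Internal standard responses should also agree between seasons within about 20%.

If they don't, dilute further or inject less. Failing that, use an MTBE/methanol/water extraction for both seasons, which is also the better choice if the lipids themselves interest you.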